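Solution NMR of neuromelanin aims to identify what this brain pigment is made of. So little dissolves, however, that loosely attached compounds give prominent peaks. A solvent blank misses them because they arrive with the pellet. In general, whatever accompanies a specimen unresolved is liable to be described as part of it.

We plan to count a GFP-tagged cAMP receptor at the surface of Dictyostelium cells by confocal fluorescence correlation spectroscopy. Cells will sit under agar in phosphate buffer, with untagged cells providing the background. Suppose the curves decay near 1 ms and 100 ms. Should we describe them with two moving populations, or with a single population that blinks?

A focus about 2 µm deep cannot isolate a 10 nm membrane, so the cases line up:

- The pigment corresponds to the plasma membrane.
- The extract corresponds to the focal volume.
- The loose compounds correspond to any tagged receptor inside the cell.
- The solvent blank corresponds to untagged cells, which lack that signal and cannot correct for it.

A single-population fit would put any internal receptors on the surface and could mistake their motion for time spent dark.

Begin with two populations. In mammalian cells, adrenergic receptors on internal membranes yield a 1 ms diffusive decay even with no cleaved tag, which is grounds for checking in amoebae. Unlike the pigment's contaminants, this pool can't be rinsed out, so give it its own term. Add fast 3D diffusion to slow 2D diffusion, and multiply by a photophysics factor started at 5–10 µs. Then enlarge the observation volume in a few cells by doubling the pinhole diameter. Retain the second population if its time increases, and return to blinking if it doesn't.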